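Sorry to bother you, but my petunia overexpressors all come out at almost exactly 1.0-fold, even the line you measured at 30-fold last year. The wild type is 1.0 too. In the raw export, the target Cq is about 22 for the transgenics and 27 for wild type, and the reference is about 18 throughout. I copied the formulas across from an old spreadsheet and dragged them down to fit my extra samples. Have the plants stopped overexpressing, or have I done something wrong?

Your plants are still overexpressing, and the problem is almost certainly the spreadsheet. Target minus reference gives a ΔCq of 4 for the transgenics and 9 for wild type. That makes ΔΔCq minus 5, or about 32-fold, which matches last year nicely.

Most likely, the reference to the wild-type cell slid down when you dragged the formula, so each sample is being compared with itself or a neighbouring replicate. Click on a ΔΔCq cell near the bottom and see which cells it uses. It should subtract the mean wild-type ΔCq, locked with dollar signs. If that mean is in H2 and your sample's ΔCq is in D2, put =D2-$H$2 in E2 and =2^(-E2) in F2, then fill down.

If that cell is already locked, check that the wild-type average covers only wild-type rows, and that the target and reference formulas point to the right columns, since the old layout may differ from your export. If it's still unclear, rebuild those columns in a blank sheet.

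You'll know it's fixed when wild type centres on 1 and the transgenics come out around 30. There's no need to rerun anything. Keep a dummy sample with Cqs of 22 and 18 in the bottom row as a check on future dragging, and do ask any time, as it's a very common slip.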